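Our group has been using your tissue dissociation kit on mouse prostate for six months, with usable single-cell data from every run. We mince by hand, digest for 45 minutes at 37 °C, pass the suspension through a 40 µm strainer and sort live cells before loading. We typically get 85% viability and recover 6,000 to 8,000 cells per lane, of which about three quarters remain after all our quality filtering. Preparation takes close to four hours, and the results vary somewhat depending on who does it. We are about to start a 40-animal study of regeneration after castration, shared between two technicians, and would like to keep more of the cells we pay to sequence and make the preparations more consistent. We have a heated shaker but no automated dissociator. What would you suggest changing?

Your preparation is already sound, so I'd keep the digestion chemistry and concentrate on shortening and standardising the handling.

1. Standardise mincing, the likeliest source of operator variation. Agree on the lobes, tissue mass per volume and a fixed mincing time, aiming for pieces of about 1 mm.
2. Digest on the heated shaker at one speed that keeps the pieces suspended. Triturate ten times every 15 minutes with wide-bore tips.
3. Cut the waiting, aiming for under three hours. Keep digested cells on ice, sort at low pressure through a 100 µm nozzle into buffer containing BSA, and load within 30 minutes.
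4. Check which filter removes most cells. High mitochondrial reads call for gentler handling or a trial 30-minute digest, doublets for tighter singlet gates or lighter loading, and ambient RNA for an extra wash. If doublets persist, check under the microscope for attached epithelial pairs, which can survive sorting and need fuller dissociation, since lighter loading only reduces chance pairings.

Have both technicians pilot this on intact and castrated tissue, since regressed prostates are smaller and proportionally richer in stroma. If sorting is the bottleneck, compare magnetic dead cell removal, checking that luminal cells survive. Keep your current method if neither improves retention.

During the study, balance every time point across both technicians. Review quality thresholds by condition too, because healthy regressed luminal cells can contain less RNA and fail a fixed cutoff.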